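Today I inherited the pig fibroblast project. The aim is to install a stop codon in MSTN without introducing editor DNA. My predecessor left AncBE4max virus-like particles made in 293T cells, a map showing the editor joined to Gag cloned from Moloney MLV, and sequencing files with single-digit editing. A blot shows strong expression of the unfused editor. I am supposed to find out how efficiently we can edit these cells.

It is tempting to call the fibroblasts difficult, but that blot tells me nothing about the fusion. Its Gag still has viral codons, and these can limit how much attached editor gets made and packaged.

I will order a synonymous Gag segment optimized for human cells. Pig codon preferences are irrelevant, since the fibroblasts receive finished protein. The editor, tag, cleavage site, export and localization signals, and helper plasmid will all stay as they are.

I need fresh batches of both constructs made side by side, or storage could explain any difference. Cas9 and p30 ELISAs will give me editor per capsid. After dose curves, I will compare equal doses at MSTN and several other sites, each against its own counterpart.

Something like twice the cargo is plausible, but I cannot assume an editing benefit in pig cells. If both measurements climb, supply was holding us back. If cargo does not move, I will check fusion expression and plasmid ratios. If cargo alone climbs, I will investigate guide loading, release, repair and the deaminase.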